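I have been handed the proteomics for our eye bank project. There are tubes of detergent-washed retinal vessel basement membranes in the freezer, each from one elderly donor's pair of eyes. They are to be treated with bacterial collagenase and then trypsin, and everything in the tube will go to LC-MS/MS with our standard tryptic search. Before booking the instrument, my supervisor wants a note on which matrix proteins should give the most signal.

I should list collagen IV among the leaders, at roughly an eighth to a fifth of matrix peak area. Laminins together may exceed it, but it should be several times nidogen 1.

My first instinct was to rank it low, since collagenase cuts the helix into pieces that a tryptic search misses. That reasoning only predicts poor coverage, though. The noncollagenous NC1 domains resist collagenase and stay in the tube, and a few intense peptides can supply a large area. This explanation is likely but untested, so I will look at where our peptides map.

I need to confirm by centrifugation and microscopy that both enzymes together leave nothing insoluble, then desalt the whole digest. Each share will be 100 × protein area / total matrix protein area, with cellular contaminants excluded. I will report chains and family totals, checking that α1 is about twice α2. If collagen IV looks weak, I will inspect solubilization and NC1 signals first.

My note should add that this forecast rests on limited evidence and describes signal, which may understate collagen content.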